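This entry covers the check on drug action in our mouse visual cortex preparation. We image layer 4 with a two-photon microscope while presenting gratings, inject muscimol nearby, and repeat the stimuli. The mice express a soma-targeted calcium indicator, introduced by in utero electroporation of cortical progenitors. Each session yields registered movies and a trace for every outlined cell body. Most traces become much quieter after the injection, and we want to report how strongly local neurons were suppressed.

A hasty report could count a cell that drifted out of focus as a silenced one. Calling the suppressed cells cortical, however, is correct here.

That label becomes unsafe in dense extracellular recordings, where thalamocortical axons are sorted alongside local neurons. Cortical muscimol can remove roughly four fifths of the axons' firing, so they can pass for inhibited cortical cells. Labs differ on this effect, and anyone using electrodes should check it with multichannel waveforms and thalamic silencing. In this preparation, the indicator was delivered to cortical progenitors and is measured in cell bodies. Thalamic axons contribute no signal, so the ordinary analysis applies.

1. Align the mean images from before and after injection. Keep only cells visible in the same plane in both, because the injected volume can move the tissue.
2. Apply the same outlines and neuropil correction to both periods, so that processing differences do not appear as drug effects.
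3. Calculate ΔF/F = (F − F0)/F0 for each trial, taking F0 from the prestimulus interval. This adjusts for differences in brightness.
4. Select responsive cells from one half of the predrug trials and measure their starting response from the other half. Using the same trials for both would exaggerate the decline.
5. Calculate suppression as 1 − (mean response after/mean response before), using identical stimuli so that tuning does not affect the comparison.
6. Plot suppression against distance from the injection, since cells that remain active may have received less drug.
7. Summarize each mouse separately, because its cells share one injection.

Report the result as suppression of calcium responses in labeled cortical neurons, bearing in mind that imaging can miss isolated spikes. No axon screen or thalamic injection is needed.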